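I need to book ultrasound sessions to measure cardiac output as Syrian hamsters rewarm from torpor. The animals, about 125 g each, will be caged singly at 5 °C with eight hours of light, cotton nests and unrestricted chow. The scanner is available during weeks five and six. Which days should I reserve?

Any date assumes that this one comfortable background permits the response, yet a stimulus can do little without its accompanying signal. In stem cell cultures, a compound can abolish blood vessels with growth factors present and spare them without. Cold is my compound, and shortage my missing signal, so I would probably spend both weeks with nothing to scan.

Fed Syrian hamsters need around three months to start hibernating, so the booking depends on changing their diet. With approval, I will allow three full weeks of acclimation, confirm weights of 115–135 g and clear the hoards. They will get 10 g on day 21, 5 g on day 22 and then 3 g daily, with daily welfare checks. Onset should come near day 31, so I will reserve days 34–41 for the first arousals.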